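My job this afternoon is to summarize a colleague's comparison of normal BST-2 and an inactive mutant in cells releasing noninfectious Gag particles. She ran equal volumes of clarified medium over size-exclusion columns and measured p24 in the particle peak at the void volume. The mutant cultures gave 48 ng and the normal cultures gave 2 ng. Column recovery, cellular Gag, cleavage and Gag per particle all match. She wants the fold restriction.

Could free capsid be propping up the smaller number? That can happen in unfractionated medium, where tethering removes particles but leaves soluble p24, so that roughly thirtyfold can read as sixfold. It is not seen in every lab, and with such data I would treat the ratio as a likely minimum until I had checked pellets.

But these values come from the void peak, and soluble capsid elutes later. Ordinary division will do: 48/2 = 24. I will tell her that normal BST-2 reduces particle release about 24-fold relative to the mutant.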